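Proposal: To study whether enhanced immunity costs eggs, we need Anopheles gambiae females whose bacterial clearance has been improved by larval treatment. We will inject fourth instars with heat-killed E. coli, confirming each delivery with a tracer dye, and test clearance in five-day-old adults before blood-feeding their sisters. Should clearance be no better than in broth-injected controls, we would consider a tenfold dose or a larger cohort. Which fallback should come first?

Review: Missed injections would ordinarily be the first suspect, but the dye will reveal those.

Both fallbacks retain a stimulus that is supplied once and can then be destroyed, although its effect is wanted a life stage later. When duration is what limits a response, a bigger pulse may not help, and more animals only measure the failure more precisely. Your dead cells are probably cleared before adulthood, so you could spend months escalating and still have no protected females whose eggs were worth counting.

I would choose neither. Larval injection of heat-killed E. coli yields virtually no adult protection in this species, and whether a higher dose would is unknown. Live E. coli and undegradable microspheres each lower female loads by about 60%, which suggests that the stimulus must remain through metamorphosis.

Start with live cells, at about 34,000 colony-forming units in 69 nL, keeping the killed preparation for comparison. Use a tetracycline-sensitive strain and count a resistant challenge strain on tetracycline. Add 1 µm carboxylate-modified beads at 0.2% solids, which should help separate the cost of prolonged stimulation from that of continuing infection.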